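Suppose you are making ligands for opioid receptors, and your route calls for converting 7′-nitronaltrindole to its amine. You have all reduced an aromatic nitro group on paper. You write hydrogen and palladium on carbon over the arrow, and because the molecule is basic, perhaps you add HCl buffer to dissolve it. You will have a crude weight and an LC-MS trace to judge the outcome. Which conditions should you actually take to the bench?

Use Raney nickel with hydrazine, and leave the HCl on the shelf. With this molecule, palladium in HCl buffer gives you a byproduct that is your amine carrying one chlorine. Nickel gives clean amine, sooner and for less money, and spares you a column.

For 690 mg of substrate, take 30 mL of ethanol. In go 2 teaspoons of the wet catalyst, portionwise, and then 561 μL of hydrazine, 7.7 equivalents, drop by drop. Give it an hour of stirring at room temperature under nitrogen, and let the gas out. You work in a hood because hydrazine is toxic, and you keep the filtered catalyst wet because it can ignite.

What if you are attached to palladium? Try the free base in acetic acid. That should prevent the problem, but inspect your crude for a separate peak with ions at 464 and 466, three to one.

You will ask where the chlorine goes, and how. Neither is settled, so I cannot tell you which other nitroarenes do this. For those, compare small HCl and acetic acid runs before scaling up. For this one, choose nickel.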